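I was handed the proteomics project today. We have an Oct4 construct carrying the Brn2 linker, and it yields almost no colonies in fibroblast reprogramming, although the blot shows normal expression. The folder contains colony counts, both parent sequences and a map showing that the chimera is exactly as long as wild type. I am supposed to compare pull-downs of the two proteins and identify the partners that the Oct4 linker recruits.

First I must mark the whole run of arginines and lysines at the start of each parent's homeodomain, and see whether our cut falls outside it. Equal protein length does not reassure me. If the donor's run is longer, a residue-for-residue exchange could have carried its first basic residue across. That might disturb DNA binding, and I would mistake lost chromatin neighbors for linker partners.

I will line up both ends of the runs and put a gap inside the shorter one. The insert should start after the upstream domain's last structurally equivalent residue and stop before Brn2's run. Oct4 should resume with its own complete run, whatever that does to total length. Then I will reread both joins.

If our plasmid differs, I will rebuild it and repeat the colony assay with both versions and wild type at matched expression. One stray arginine can apparently make a weakened Oct4 look dead. That rests on just one paralog pair, so I need my own comparison. Only a defect that both versions share justifies the mass spectrometry.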